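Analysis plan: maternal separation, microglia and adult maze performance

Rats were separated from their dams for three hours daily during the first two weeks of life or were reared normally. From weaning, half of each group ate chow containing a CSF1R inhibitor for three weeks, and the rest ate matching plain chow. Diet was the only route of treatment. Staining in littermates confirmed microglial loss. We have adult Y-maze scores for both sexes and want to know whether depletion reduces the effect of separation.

Control treatments need their own controls when they could add a second challenge. Empty liposomes injected into newborns can alter microglia, so a deficit in that design might require both stress and the injection, and saline and uninjected groups are needed. Our controls simply ate plain chow, with no liposomes, needle or anesthetic, so the standard two-by-two analysis is appropriate.

Within each sex, we will fit rearing, diet and their interaction, with litter as a random effect. We will report the separation effect on plain chow and its change with the inhibitor, each with a confidence interval.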